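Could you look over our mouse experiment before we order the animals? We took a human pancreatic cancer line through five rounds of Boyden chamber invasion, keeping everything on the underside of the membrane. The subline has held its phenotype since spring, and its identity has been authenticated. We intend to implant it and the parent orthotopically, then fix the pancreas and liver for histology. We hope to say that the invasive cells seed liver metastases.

Please don't fix everything, because you need to establish whose descendants are in those livers. Despite its steady phenotype and authentication, your subline may contain plenty of parental-like cells, which could take over in mice.

First, compare both lines by DNA-content cytometry, then sort separate peaks for copy-number profiling. You want a heritable identifier before surgery. Barcoded, characterized clones are a fallback.

On implantation day, measure the proportions in the leftover suspension. Gate out doublets, and accept a near-tetraploid population only if it has its own G2/M peak at double its G1 signal.

At necropsy, freeze a piece of each primary and dissectable metastasis. If DNA content separates your populations, mince the rest in 0.1 M citric acid with 0.5% Tween-20, pass it through 50 µm mesh and add DAPI. Leave out the mouse peak, below your human lymphocyte standard.

Your claim rests on comparing each lesion's proportions with the starting ones. Confirm ancestry with a copy-number marker in the frozen piece, and attribute metastases only to populations you actually recover.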